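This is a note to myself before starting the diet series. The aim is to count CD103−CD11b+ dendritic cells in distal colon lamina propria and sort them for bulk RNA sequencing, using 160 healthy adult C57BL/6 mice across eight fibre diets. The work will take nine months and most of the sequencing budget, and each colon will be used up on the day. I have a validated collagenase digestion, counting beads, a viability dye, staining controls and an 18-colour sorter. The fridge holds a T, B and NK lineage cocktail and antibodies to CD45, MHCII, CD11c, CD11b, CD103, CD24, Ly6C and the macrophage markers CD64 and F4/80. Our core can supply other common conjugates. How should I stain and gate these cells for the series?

The conventional route is to gate live, single, CD45+ lineage-negative MHCII+ CD11c+ cells, remove Ly6C, CD64 and F4/80 positives, and collect the CD103−CD11b+ quadrant. The question is whether anything besides a change in dendritic cells could alter that count and transcriptome between diets.

Lymphocytes are handled by the cocktail. Eosinophils carry CD11b and CD24, but high side scatter and generally low MHCII separate them. Digestion losses seem a lesser concern with a validated protocol.

The macrophage boundary is harder to dismiss. Colonic macrophages are abundant and share CD11c, MHCII and CD11b with the target while also lacking CD103. From general knowledge of this tissue, monocytes lose Ly6C as they gain CD64 and F4/80, so dim intermediates could enter the gate. Conversely, some true CD11b+ dendritic cells express F4/80 or CD64, and a strict exclusion could discard them even in healthy mice. If fibre shifts either marker, cells would cross the boundary, mimicking a change in dendritic cell number and gene expression.

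Nothing in the present panel settles this. Staining controls establish positivity without establishing lineage, and CD24 helps but varies within this subset. Bulk RNA cannot reliably distinguish contamination from altered cell state, says nothing about discarded cells, and leaves no tissue for another attempt.

An independent marker pair is therefore worth requesting from the core. CD26 is known to mark conventional dendritic cells and CD88 the macrophage lineage, although their separation after this digestion remains untested. A few spare mice on the most contrasting diets should come first, with sorted CD26+CD88− cells, split by CD64 and F4/80 staining, checked against macrophages for Zbtb46 and Flt3 versus Mafb and Mertk.

The decision is to add CD26 and CD88 and, once that pilot confirms identity, fix the gate as live, single, CD45+, lineage-negative, Ly6C-low, MHCII+, CD11c+, CD26+CD88−, then CD103−CD11b+, counted against beads. CD64, F4/80 and CD24 are recorded in separate channels and kept out of the dump. The size of the conventional gate's error is uncertain, but this is very likely the safer definition for an unrepeatable series.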